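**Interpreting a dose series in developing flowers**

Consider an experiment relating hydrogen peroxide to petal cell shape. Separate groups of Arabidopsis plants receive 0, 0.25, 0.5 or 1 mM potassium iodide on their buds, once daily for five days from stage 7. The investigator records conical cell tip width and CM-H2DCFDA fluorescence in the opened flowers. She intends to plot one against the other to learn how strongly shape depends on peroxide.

Each point on such a plot comes from tissue that has had days to adjust to a scavenger. Although H2O2 is formed from superoxide, removing it need not leave superoxide unchanged. Repeated 1 mM KI raises the superoxide signal in mature petals, by an unknown mechanism. Even a smooth dose curve may therefore reflect falling peroxide, rising superoxide or both.

Measure the two species at every dose, as follows.

1. Grow the series alongside a group given 5 mM n-propyl gallate, which should reduce the superoxide signal.
2. Harvest at stage 14, when both signals normally peak. Allocate sibling petals to two stains made in 50 mM phosphate buffer at pH 7.4.
3. Detect superoxide with a 30-minute incubation in 40 µM dihydroethidium (DHE), using 514 nm excitation and 520–600 nm emission.
4. Detect H2O2 with 30 minutes in 10 µM CM-H2DCFDA and three buffer washes, using 488 nm excitation and 500–570 nm emission.
5. Choose the DHE gain on the highest KI dose, since settings suited to mock may saturate. Choose the CM-H2DCFDA gain on mock. Inspect the remaining groups, then hold the settings constant.
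6. Image the middle of the adaxial blade, avoiding the flat basal cells. For each dye and dose, calculate (treated − background) / (mock − background).

At 1 mM, expect a DHE ratio above one and a CM-H2DCFDA ratio below one. Plot both ratios and tip width against KI dose. Wherever both signals change, do not attribute the shape to peroxide loss alone.

The rise is supported only by images, and laboratories report mixed results, so establish its size and direction at each of your doses. In roots that overproduce reactive oxygen species, KI can even reduce superoxide staining. Both dyes are imperfectly specific, and the extra superoxide has not been shown to cause wider tips.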